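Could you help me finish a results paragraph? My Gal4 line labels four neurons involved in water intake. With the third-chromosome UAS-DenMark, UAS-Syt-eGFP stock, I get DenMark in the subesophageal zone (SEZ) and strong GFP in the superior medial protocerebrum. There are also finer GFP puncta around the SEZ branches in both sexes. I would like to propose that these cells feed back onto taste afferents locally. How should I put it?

Hold back the feedback claim, because that reporter can stain the SEZ green even with unrelated drivers. Neither a restricted line nor agreement between sexes rules this out.

For now, write: "Labeling suggests input in the SEZ and output in the superior medial protocerebrum. SEZ puncta were not interpreted as output because the reporter can label this region aberrantly."

The deciding experiment is to cross your reporter stock to flies without Gal4. Stain and image their progeny together with your experimental brains at identical settings. Support for the artifact is only qualitative, and if these controls are blank, it does not affect you.

Next, map your cells with a membrane marker, ideally in single-cell clones. Keep puncta that track the branches in single optical sections and clearly exceed the control range at the same site. Resolve borderline signal with tagged Bruchpilot-short and its own driverless control.

If the controls reproduce the pattern, call it background in the legend, leaving local output unproven. Surviving puncta would support local output, though they would not identify its targets.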